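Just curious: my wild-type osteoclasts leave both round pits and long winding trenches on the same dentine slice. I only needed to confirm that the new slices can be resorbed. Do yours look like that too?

I don't have cultures of my own, but that mixture is just what healthy wild-type osteoclasts produce on dentine. Your new slices can be resorbed, so go ahead and use them.

The shapes reflect two ways of working. A round pit forms when a cell resorbs while sitting still, then stops and moves on. A trench forms when it keeps resorbing as it travels. The balance varies between preparations, and trenches tend to go with higher cathepsin K activity.

If you later compare genotypes or treatments, measure total resorbed area rather than counting pits, since one trench can equal many of them. Keep an image of this slice as a reference for the next batch.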